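Observational fear training is meant to show how watching other mice receive a tone and shock strengthens a mouse's own learning. Observers housed alone from the day before go on to freeze less than those kept with cagemates, for unknown reasons.

Soft agar tests whether cancer cells can grow unattached. A capable line can yield nearly empty wells after several days in reduced serum, although the agar is fully supplemented. Again the cause is unknown, and again a sound test disappoints because of what preceded it.

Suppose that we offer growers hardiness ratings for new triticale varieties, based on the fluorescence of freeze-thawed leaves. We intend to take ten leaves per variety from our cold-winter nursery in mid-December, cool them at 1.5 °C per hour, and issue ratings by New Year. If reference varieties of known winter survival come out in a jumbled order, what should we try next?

Before altering the freezer programme, look at the weeks before harvest. Time in the nursery corresponds to the mouse's housing and the cells' earlier medium. December plants have had limited frost, so their scores can blur real differences, leading us to recommend a tender variety or abandon a useful assay.

The mice and cells need protection from an unhelpful experience, whereas triticale needs exposure. Its leaves predict survival better in late winter than when newly hardened, possibly because natural freezing brings their membranes into line with whole-plant tolerance.

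1. Postpone the ratings until the plants have had weeks of frost, usually February, but sample before spring growth.
2. Take only undamaged leaves, and repeat the same freezing programme.
3. Across varieties, check that reaction-centre density, trapping and electron transport per cross-section each correlate negatively with dissipation. This requires no survival records.
4. Resample later if signs are mixed or positive, and confirm important ratings by whole-plant regrowth.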